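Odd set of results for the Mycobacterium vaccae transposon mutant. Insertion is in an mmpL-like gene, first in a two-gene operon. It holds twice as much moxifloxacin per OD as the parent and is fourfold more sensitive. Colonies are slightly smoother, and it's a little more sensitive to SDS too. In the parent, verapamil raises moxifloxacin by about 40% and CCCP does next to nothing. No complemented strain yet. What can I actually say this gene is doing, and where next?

My best bet is that the insertion disrupts envelope lipid transport and makes the cells leakier. Many MmpL proteins export lipids, and smoother colonies and SDS sensitivity both fit. For now, you can say that the mutant accumulates more moxifloxacin, is more susceptible and shows signs of an altered envelope. You can't yet attribute that to this gene, because polarity or a second mutation could be responsible.

Direct drug export is also possible, and neither inhibitor settles it. Verapamil also disturbs membrane energetics, and CCCP may miss export by a proton-driven MmpL, even at a dose that raises ethidium accumulation. How often that happens is unknown, so report only that CCCP had little effect.

I'd work in this order:

- Start complementation now, using an integrating vector carrying the first gene, the second or both, plus an empty vector control. Rescue by the first alone implicates your gene, rescue by the second indicates polarity, and needing both suggests that both contribute. Include a predicted transport-inactive version, expressed at a similar level, to test whether lowering accumulation needs the protein's activity. RT-qPCR of the downstream gene gives an early hint. If nothing rescues, check expression and sequence the genome.
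- Recheck accumulation against protein or dry weight, since altered clumping can distort OD. Keep Tween identical between strains.
- Measure rifampicin, vancomycin and erythromycin MICs. This is the quickest useful test, as increased sensitivity to all three, especially vancomycin, favours a permeability defect.
- Separate entry from export. Measure uptake over the first ten minutes, then load both strains to similar levels, wash and follow drug loss with and without glucose. Faster entry and faster loss suggest leakiness, whereas slower energy-dependent loss supports an efflux defect. If you use CCCP, confirm depolarisation with a membrane potential dye at the same cell density and incubation time. Include verapamil, since an undiminished effect in the mutant would suggest it acts elsewhere.
- Compare moxifloxacin accumulation in live and fixed cells (4% paraformaldehyde, one hour), since fixation stops pumps but preserves gross envelope defects. An excess over the parent only in live cells suggests lost efflux. An excess in both suggests leakiness, without excluding efflux. A known leaky strain should keep its excess after fixation.
- Compare surface and total lipids by TLC, including trehalose monomycolate and dimycolate. A lipid that is depleted at the surface and restored by complementation is a candidate substrate. Use LC-MS if TLC shows nothing.

Before cloning, look at the neighbouring genes. Nearby polyketide synthases, acyltransferases or glycosyltransferases could tell you which lipid to look for.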